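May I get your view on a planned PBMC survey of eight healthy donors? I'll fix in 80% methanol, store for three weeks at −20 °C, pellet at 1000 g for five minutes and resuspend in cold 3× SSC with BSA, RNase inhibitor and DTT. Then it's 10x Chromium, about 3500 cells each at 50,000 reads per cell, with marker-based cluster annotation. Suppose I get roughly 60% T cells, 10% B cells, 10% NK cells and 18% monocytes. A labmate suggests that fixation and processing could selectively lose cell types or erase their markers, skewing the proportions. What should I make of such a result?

Each step could affect composition, but only if it acts unequally across lineages. Methanol permeabilises membranes and can disturb protein epitopes, yet annotation here uses RNA, which it largely preserves through three weeks at −20 °C. Rehydration is the vulnerable moment because RNases can recover, but cold 3× SSC, inhibitor and DTT protect against that. Their carryover is tolerable at small loading volumes. Some transcripts will leak, although erasing a lineage would require losing many markers together, which is unlikely. The boundary between NK and cytotoxic T cells is the most susceptible to blurring.

Spinning and tube surfaces also matter, since fixed cells pellet loosely and stick to plastic. However, 1000 g is reasonable, BSA limits adhesion, and permeabilisation does not destroy the cells. Even losing a fifth of the monocytes selectively would only move 18% to about 15%, leaving the overall picture intact.

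The result is best read as a credible, ordinary healthy PBMC composition, with no sign of major distortion. Coherent marker sets, such as CD3D/TRAC, MS4A1/CD79A, GNLY/NKG7 without CD3, and LYZ/CD14, would support the assignments. Flow cytometry on fresh aliquots is warranted only if accuracy within a few percentage points matters.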